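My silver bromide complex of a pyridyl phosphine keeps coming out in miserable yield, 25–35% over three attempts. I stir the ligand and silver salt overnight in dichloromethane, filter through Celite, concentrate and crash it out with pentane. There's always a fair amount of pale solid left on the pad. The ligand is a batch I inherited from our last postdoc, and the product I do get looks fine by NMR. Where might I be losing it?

Your missing material is probably on the Celite, either as a poorly soluble complex or as unreacted silver bromide. Pyridyl phosphines readily form bridged oligomers, and silver bromide reacts slowly.

Stir some pad solid with warm acetonitrile or DMSO and take a phosphorus spectrum. If you see complex, extract the pad that way, and filter future batches more dilute. If there is none, suspect silver bromide, and use freshly precipitated material with added acetonitrile for 24 to 48 hours in the dark.

Before repeating, run a phosphorus spectrum of the inherited ligand, since oxide would also leave silver bromide behind while giving clean product. Purify it if necessary.

If both look innocent, evaporate the pentane liquor and check it. Product there calls for concentrating further and precipitating colder.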